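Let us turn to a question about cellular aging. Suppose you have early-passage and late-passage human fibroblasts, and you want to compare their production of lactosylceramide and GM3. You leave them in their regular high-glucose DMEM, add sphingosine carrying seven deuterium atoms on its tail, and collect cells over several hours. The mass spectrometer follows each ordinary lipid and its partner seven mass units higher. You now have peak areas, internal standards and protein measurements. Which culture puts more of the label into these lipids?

Before trusting a single mass shift, ask how many places the tracer can occupy. With ¹³C₆-galactose, the answer for these two lipids is two, because fibroblasts convert UDP-galactose into UDP-glucose. Even in the 25 mM glucose recommended for that experiment, most labeled molecules carry two heavy hexoses, and anyone watching only M+6 misses them.

Our label is on sphingosine. Each lactosylceramide or GM3 molecule has exactly one sphingoid base, and interconverting sugars cannot give it a second. One incorporated tracer gives one shift, so the straightforward reading is correct.

Take the singly charged precursor at the unlabeled m/z plus 7.04. Divide its peak area by that of the internal standard, and then by the protein in the sample. Plot those values against time for each lipid, check that they rise, and compare the two cultures at the same harvests. The culture with consistently higher values across replicates has accumulated more of the supplied sphingosine in that lipid. You can answer the question with the channels you already recorded.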